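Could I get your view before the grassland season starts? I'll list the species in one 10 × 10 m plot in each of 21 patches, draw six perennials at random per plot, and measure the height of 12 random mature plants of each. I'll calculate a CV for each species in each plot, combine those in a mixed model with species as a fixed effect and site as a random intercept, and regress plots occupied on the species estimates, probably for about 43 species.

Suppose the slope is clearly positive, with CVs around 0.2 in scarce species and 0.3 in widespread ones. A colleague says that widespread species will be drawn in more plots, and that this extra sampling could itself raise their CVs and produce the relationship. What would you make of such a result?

Let's ask what each step does besides its intended job. The random draw gives us 126 populations, about three per species, with more for widespread ones. But every CV still comes from 12 plants in one plot. Its small-sample bias is roughly 2% downward and is shared by both groups, whereas we need to explain a 50% difference.

Next we combine the CVs. Pooling raw heights across plots would add between-site variation to widespread species, but we combine within-plot CVs, so extra plots improve precision without raising the expected value.

Finally, we regress on those estimates. A single CV has a standard error of roughly 0.04 to 0.07, so scarce species have noisier values. That noise runs both ways and, in a predictor, tends to flatten the slope. Occupancy comes from the full species lists, so the draw cannot inflate it.

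We can therefore read the result as a real association: widespread species vary more in relative height within plots. Your colleague's mechanism would not produce it, as repeatedly refitting with one random plot per species should illustrate. Whether that variability causes wider occurrence remains a separate question.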